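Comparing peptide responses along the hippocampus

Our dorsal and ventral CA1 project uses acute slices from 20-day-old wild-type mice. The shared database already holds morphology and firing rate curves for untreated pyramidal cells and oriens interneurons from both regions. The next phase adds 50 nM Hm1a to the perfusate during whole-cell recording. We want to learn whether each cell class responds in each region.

1. Use synaptic stimulation for this phase. Extending the firing rate curves could give false negatives, probably because somatic current misses amplification in the dendrites.
2. Maintain about −60 mV in current clamp with at most 50 pA, and add no blockers. This preserves the circuit's excitation and inhibition.
3. Calibrate Schaffer collateral shocks separately for each neuron, aiming for four to six spikes out of ten at 1 Hz. At this midpoint, a few millivolts have their largest effect.
4. Lock the intensity, perfuse Hm1a and repeat. This step matters most, since the outcome is the change in spike probability for the same stimulus.
5. Afterward, restore half-maximal probability and divide that intensity by the initial one. Values under one support increased excitability.
6. Use time-matched vehicle as the negative control. Pyramidal cells are expected to respond along with interneurons, despite inhibition and the interneurons' richer NaV1.1 expression.
7. Analyze groups, because ten trials are too noisy to classify one neuron. Regional differences are not established for this assay, so give each region its own vehicle group.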